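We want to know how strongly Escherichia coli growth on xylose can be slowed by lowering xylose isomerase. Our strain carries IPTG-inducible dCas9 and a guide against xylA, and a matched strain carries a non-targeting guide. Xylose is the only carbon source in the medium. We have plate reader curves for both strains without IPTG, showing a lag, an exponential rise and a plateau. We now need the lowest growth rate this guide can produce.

Start from what generates the curve. CRISPRi blocks transcription but leaves existing enzyme working. With complete repression and no degradation, the fraction remaining per cell after n doublings is 2^(-n), or one eighth after three. The culture therefore needs room to grow after induction:

n = log2(plateau OD / induction OD) > 3, using blank-corrected readings.

Very stable proteins can need more than six doublings.

Dilution alone would favor inducing at inoculation. However, OD sums over cells that differ in knockdown, and on xylose the least repressed multiply fastest. Induction during lag may let them take over without any mutation. That explanation is unproven, but waiting until early exponential growth can nearly halve the minimum growth rate.

Together, these considerations place induction after growth begins and before OD reaches one eighth of its plateau.

1. Wash uninduced exponential cells, dilute them into xylose medium at an OD600 of 0.1, and dispense 180 µL per well.
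2. Read every 15 minutes until ln(OD) starts climbing linearly. Check n using plate readings throughout, since cuvette values differ.
3. Add 20 µL of tenfold inducer, for example 2.5 mM IPTG for 0.25 mM final. Give uninduced wells water.
4. Record for at least 24 hours in total, expecting little change for about 1.5 doublings.

Because the rate changes as enzyme is lost, one overall fit blurs the effect, and final OD may show nothing. Fit ln(blank-corrected OD) against time in short sliding windows. Compare the post-induction minimum with the pre-induction slope and with the induced non-targeting strain at similar density, which separates knockdown from xylose exhaustion.

The timing benefit has narrow support, from one guide in a leaky system in another species, so include wells induced at inoculation. Confirm that glucose rescues growth, as a catabolic block predicts. If neither schedule slows growth, try stronger dCas9 expression.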